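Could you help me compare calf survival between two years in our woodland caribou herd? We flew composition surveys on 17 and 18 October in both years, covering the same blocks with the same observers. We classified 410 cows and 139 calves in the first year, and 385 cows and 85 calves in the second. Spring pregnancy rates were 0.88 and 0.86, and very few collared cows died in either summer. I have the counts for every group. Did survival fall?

You can compare these ratios directly. Timing causes trouble when autumn surveys fall on different dates, because observed ratios can climb even while calves die, possibly as mothers rejoin visible groups. Your flights took place on the same days of October, so there is no date difference to adjust for.

1. Calculate the ratios, which are about 34 and 22 calves per 100 cows.
2. Divide calves per cow by each spring's pregnancy rate. Survival to mid-October is about 0.339/0.88 = 0.39 in the first year and 0.221/0.86 = 0.26 in the second. This assumes negligible cow mortality, which your collars support.
3. Obtain an interval for the difference by resampling whole groups within each year, since animals in a group are not independent. Include the uncertainty in pregnancy rates.
4. Look over the group sizes, because aggregation can vary between years even on matching dates.

If grouping looks similar and the interval excludes zero, report that survival fell by about 13 percentage points, and give the interval.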